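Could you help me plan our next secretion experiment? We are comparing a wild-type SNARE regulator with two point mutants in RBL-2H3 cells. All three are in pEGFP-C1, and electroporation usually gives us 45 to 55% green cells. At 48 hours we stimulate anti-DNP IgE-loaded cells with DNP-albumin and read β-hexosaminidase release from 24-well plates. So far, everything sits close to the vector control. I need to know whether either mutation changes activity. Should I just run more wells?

More wells would only measure a diluted effect more precisely, because your nongreen cells secrete too. Your vector confers G418 resistance, and a single day of selection can make the population close to 90% positive.

1. Prepare at least twice your normal number of cells. For each cuvette, use about 6 million in 600 µl DMEM with 25–50 µg plasmid, starting at 250 V and 950 µF.
2. Give them 24 hours in drug-free complete medium.
3. Treat all four groups, including the vector control, with 0.6 mg/ml G418 for the following 24 hours. This is the change that matters most.
4. Rinse away dead cells, replate matched numbers of viable cells, and load them with IgE.
5. Calculate release as supernatant/(supernatant + lysate). Measure spontaneous release for every construct, looking for less than about 3% in controls that still respond to antigen.

The schedule has not been widely validated, so first run your empty EGFP vector through cytometry with and without drug, adjusting the dose if necessary. Include Munc13-4 as a known enhancer before calling any construct inactive.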